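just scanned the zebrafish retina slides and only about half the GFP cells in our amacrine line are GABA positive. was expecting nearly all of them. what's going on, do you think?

My best bet is that your line also labels glycinergic amacrines. They are a substantial population in zebrafish, so a broad driver won't give you near-total GABA overlap. If it's ptf1a, expect both classes, plus horizontal cells.

If the line is meant to be GABA-specific, suspect weak staining first. Free GABA washes out during fixation, and many antibodies were raised against glutaraldehyde conjugates and work poorly with PFA alone. In larvae younger than about 3 dpf, or near the ciliary margin, GFP cells may also be too immature to stain.

Check the scans you have. Strong GABA in the inner plexiform layer, with clearly positive and negative somata side by side, suggests a real mixture. A continuum of faint cells suggests fixation, while signal fading with depth means poor penetration. Count in single optical planes with DAPI, and check that the negatives sit in the amacrine layer.

Next, stain spare sections for glycine and GAD65/67. Glycine-positive cells would confirm a mixed line, while GAD-positive, GABA-negative cells would implicate the stain. In that case, fix fresh tissue in 4% PFA with 0.1% glutaraldehyde, quench autofluorescence with fresh 0.1% sodium borohydride, and boost with anti-GFP. If it's still ambiguous, HCR for gad1b, gad2 and slc6a9 avoids the fixation problem.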